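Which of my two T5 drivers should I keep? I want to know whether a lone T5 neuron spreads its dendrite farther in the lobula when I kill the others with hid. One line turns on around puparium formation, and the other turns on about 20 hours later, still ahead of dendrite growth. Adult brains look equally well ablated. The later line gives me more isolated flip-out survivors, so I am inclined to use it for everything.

Keep both until you have looked inside the pupae. Two lines can reach the same adult endpoint while leaving very different amounts of membrane around a growing dendrite. Apoptosis can begin within hours, but building up Hid, killing a population and clearing it can take days. About half the signal could remain two days after your later line starts, and a survivor may still respond to that material. The convenient line could therefore hide much of your phenotype.

First, establish the growth window in your controls, and check that one driver starts at least a day and a half ahead of it. Cross each line to membrane GFP plus hid, and to membrane GFP alone. Dissect as growth starts, halfway through, as it finishes, and in adults, and counterstain the neuropil.

Next, measure the same lobula region at the same depth in every brain. Divide mean GFP by mean counterstain to get R. For each line and age, the fraction lost is 1 − mean R(ablated) / mean R(control). The controls must be equally old, or normal changes in expression will distort the answer.

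Now pick the line that leaves the least signal during growth, even if it costs you survivors. Just verify that the layers form and the input neurons still reach them. Removal can come too early: eliminating T4 and T5 together from the late larval stage leaves no lobula plate.

Finally, make survivors with both lines, heat-shocking after the cells emerge but before the driver switches on. If arbors spread farther with earlier removal, leftover neighbors were probably restraining them. If something stays unchanged, claim independence only for the time when the neighbors were mostly missing.

My timing estimate comes from limited T4 evidence, so T5 may differ, and your lines may vary in strength too. Add soma counts or caspase staining if you need to know whether the remaining GFP belongs to living cells.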